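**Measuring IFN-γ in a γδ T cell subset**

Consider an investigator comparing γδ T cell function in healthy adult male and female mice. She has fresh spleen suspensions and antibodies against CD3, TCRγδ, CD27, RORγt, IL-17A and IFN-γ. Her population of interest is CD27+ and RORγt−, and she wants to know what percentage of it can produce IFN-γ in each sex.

Stimulate these cells directly with PMA and ionomycin in the presence of monensin, then stain for intracellular IFN-γ.

This routine does fail for RORγt+ γδ T cells from the small intestinal lamina propria. Those cells yield almost no IFN-γ without priming and should first receive IL-23 for 3 hours. IL-12 serves them less well, mainly because it elicits fewer cells making both IL-17 and IFN-γ. The investigator's cells, however, are splenic, CD27+ and RORγt−. This subset readily makes IFN-γ in response to PMA and ionomycin, so she has no reason to add a priming step.

1. Lyse the red cells, wash, and count the remaining cells. Plate two wells per mouse in complete medium, with one to two million cells in each, because γδ T cells are scarce in the spleen.
2. To the first well, add PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin (GolgiStop) at 1 µL/mL, all as final concentrations. Give the second well monensin alone.
3. Hold the plate at 37°C for 3.5 hours. Include both sexes in every run so that daily variation affects them equally.
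4. Wash with cold PBS, apply a fixable viability dye, and stain CD3, TCRγδ and CD27.
5. Fix and permeabilize with a buffer suitable for transcription factors, then stain RORγt, IFN-γ and IL-17A.
6. Acquire the samples and gate live, single CD3+TCRγδ+ cells that are CD27+ and RORγt−.
7. Compute 100 × IFN-γ+ cells in that gate / all cells in that gate, and subtract the corresponding percentage from the monensin-only well.

The corrected values can be compared between sexes, with each mouse as one replicate. The report should name the stimulus, since the assay measures what the cells can be induced to make under those conditions.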